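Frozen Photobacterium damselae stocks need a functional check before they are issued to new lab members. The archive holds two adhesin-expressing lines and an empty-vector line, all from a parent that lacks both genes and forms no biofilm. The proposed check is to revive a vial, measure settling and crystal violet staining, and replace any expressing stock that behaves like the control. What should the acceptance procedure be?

1. Compare pellet dispersal with the empty-vector line before discarding anything. In one host of this kind, working adhesins slow dispersal yet give control-like settling and staining, so the proposed check could condemn good vials.

2. Standardize late-exponential cultures to OD600 0.5 in medium, so that pellets start with similar biomass. Use 5 mL per 15 mL tube and a 5-minute spin at 4 °C and 3,220 g.

3. Move the tubes, unpoured and unshaken, to a room-temperature roller set to 33 rpm. Breaking a pellet by hand spoils the measurement.

4. Log triplicate supernatant OD600 values at 0, 30, 45, 60, 90 and 120 minutes. The control should cloud progressively. Otherwise, try retuning the spin and timing.

5. Resuspend fully and check for equal totals, so that a shortage of cells is not mistaken for slow release.

6. Establish each line's behavior over three independent runs with a verified stock, because not every adhesin need show this effect.

7. For lines with an established lag, investigate surface expression in vials that lose it. Issue those that retain it, marked "resistance to dispersal confirmed".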